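Desalting on C18 resin is meant to clean peptides for mass spectrometry. Yet with peptides from immune HLA molecules it can reduce identifications, probably partly because polymers and detergents come through and suppress ionization.

Similarly, blood is solvent-extracted before an enzyme assay for oxidised glutathione. With dichloromethane, it reads low against unextracted standards, probably because dissolved solvent inhibits the enzyme. In both, routine handling seems to deliver something that weakens the signal.

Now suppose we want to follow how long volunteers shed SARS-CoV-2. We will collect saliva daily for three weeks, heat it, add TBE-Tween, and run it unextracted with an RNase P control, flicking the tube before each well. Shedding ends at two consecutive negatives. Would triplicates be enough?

Ask what each replicate receives besides RNA. An inhibitor delivered every time creates a bias that averaging preserves. Our equivalent of the detergent or solvent is probably salivary particulate, so three wells could agree on a false negative, and shedding would seem to end early.

Resuspension can raise Ct values, and these particles, unlike dissolved solvent, can be left to sink. After buffering, wait at least five minutes, then draw every replicate from the undisturbed supernatant. Results differ among labs, so compare mixed and settled spiked salivas, and choose your replicate number from their scatter. Settled samples can still lose viral signal despite normal RNase P, so confirm each volunteer's final two negatives by extraction.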